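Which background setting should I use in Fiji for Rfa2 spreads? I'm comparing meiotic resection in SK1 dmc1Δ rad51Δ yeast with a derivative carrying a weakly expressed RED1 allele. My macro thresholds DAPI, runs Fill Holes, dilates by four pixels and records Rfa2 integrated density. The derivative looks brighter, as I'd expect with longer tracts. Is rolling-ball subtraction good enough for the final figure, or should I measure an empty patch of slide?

Summing inside a filled outline is the standard approach, but it counts RPA clumps lying in DAPI-poor gaps, and neither background option reliably removes them. They are frequent in rad50S, where breaks form without resection, and lowering Red1 makes them more common. Your derivative could therefore look brighter whatever its tract length.

Delete the fill and dilate commands. Stain rad50S strains with each RED1 allele in the same batch, and use them to define a clump as a large object over weak DAPI. Avoid a brightness filter, which could discard long, real tracks.

With genotypes hidden, record clump presence in 100 or more Zip1-positive prophase nuclei per strain. Exclude the clump pixels while retaining those nuclei, then calculate chromatin signal as summed intensity − (remaining area × background per pixel).

This is only a precaution, so check that rad50S comes out near baseline and that modest cutoff changes preserve your difference. Support any claim of longer tracts with a hotspot Southern. Low Red1 does increase resection, but the artifact points the same way, so seeing what you expected validates nothing.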